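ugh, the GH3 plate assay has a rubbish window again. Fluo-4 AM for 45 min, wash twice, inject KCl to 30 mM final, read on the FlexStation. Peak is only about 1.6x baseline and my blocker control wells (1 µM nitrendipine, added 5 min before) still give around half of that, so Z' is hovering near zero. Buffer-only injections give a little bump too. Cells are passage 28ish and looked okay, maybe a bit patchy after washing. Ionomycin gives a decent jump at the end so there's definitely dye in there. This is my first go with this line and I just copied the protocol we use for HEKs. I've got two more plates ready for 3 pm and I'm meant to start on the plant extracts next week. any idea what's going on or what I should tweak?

My best bet is that you're washing and squirting cells off. GH3s attach loosely, and both the patchiness and the buffer bump fit. That artefact could also explain much of the signal left in nitrendipine.

For 3 pm, use one gentle wash, leaving some liquid behind, or a no-wash kit if you have one. Slow the injection, raise the tips, and check the cells under a microscope before and after.

Next likeliest is too weak a stimulus. On plate one, compare buffer, 30 and 50 mM KCl, each with vehicle or fresh, light-protected nitrendipine at 1 and 10 µM for 15 minutes. Make sure there's about 2 mM calcium in the buffer, and make the high potassium solution by replacing NaCl to avoid an osmotic kick. Run the best condition on plate two, half vehicle and half blocker, for Z'.

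If the blocked response falls to the buffer level, the remainder is injection artefact. If it stays well above, it may be T-type channels, which GH3s also have, so measure the later plateau rather than the peak.

For next week, seed on poly-D-lysine and aim for an even, nearly confluent layer. If the window stays small, thaw an earlier passage. Hold the extracts until Z' is around 0.5, and check them for their own fluorescence.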